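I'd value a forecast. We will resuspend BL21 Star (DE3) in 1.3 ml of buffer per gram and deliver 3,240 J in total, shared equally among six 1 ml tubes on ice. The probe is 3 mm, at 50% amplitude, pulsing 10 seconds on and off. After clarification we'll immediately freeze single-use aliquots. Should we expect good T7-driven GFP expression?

Repeated thawing is what people generally fret about, and single-use aliquots dispose of it. Your energy total made me pause, because more processing can mean a worse product. Polymer coatings meant to prevent scarring on implants can aggravate it when grown thick, probably because they become rough.

That kind of loss requires going past the optimum. With this extract, about 1,070 J/ml reduces activity, and an hour at 37°C followed by another spin then wins some back. But each of your tubes receives 540 J/ml, the optimum for exactly your setup.

Whether that incubation helps depends on the dose, and at yours this strain does well without it. Expect active extract. Add DTT to 3 mM, clarify at 12,000 × g for 10 minutes at 4°C, and flash-freeze directly as you intended.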